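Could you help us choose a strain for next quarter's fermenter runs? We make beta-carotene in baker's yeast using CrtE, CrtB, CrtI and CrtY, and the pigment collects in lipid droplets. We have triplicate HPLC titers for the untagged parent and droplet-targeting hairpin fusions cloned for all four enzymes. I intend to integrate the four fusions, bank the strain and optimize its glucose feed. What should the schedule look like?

Put a construct screen ahead of the banking. Anchored proteins appear to compete for limited droplet surface, so your four-fusion strain could make much less than a strain with one good fusion. You could spend the quarter optimizing the wrong strain. Adding the anchors cumulatively would not settle this, because a drop could mean either crowding or a damaged enzyme.

1. Rank the enzymes by their substrates' preference for oil. CrtY and CrtI act on hydrocarbons, whereas CrtE and CrtB use charged diphosphates. For close calls, subtract solvation free energy in water from that in triacylglycerol, correcting for ionization at cytosolic pH. The most negative value ranks first. CrtY, the final enzyme, is a sensible starting candidate.

2. Make anchors of both orientations by removing one hairpin arm. Keep the hinge with its proline and positive residues, or the fusion will stay cytosolic. Use a terminus the enzyme tolerates.

3. Measure titers in the parent and three single-anchor strains: CrtY facing inward, CrtY facing the cytosol, and CrtE facing the cytosol. Leave the other enzymes untagged. Turning CrtE inward could cut it off from its soluble substrates. If you have room, try CrtI alone too.

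4. Confirm localization by microscopy. Treat gentle lysates with proteinase K and blot them. Exposed cargo should disappear, while protection supports an inward orientation.

5. Combine only fusions that helped alone, and run each combination beside the best single fusion and the parent. Labs disagree on whether co-anchoring costs yield, and it sometimes matches or slightly beats one anchor, so this comparison should decide your choice.

6. Blot each fusion alone and in combination. Lower abundance suggests competition, particularly if enlarging the droplets with oleic acid recovers some titer.

Bank the highest producer, even if it carries only one anchor, and then develop the feed around it.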